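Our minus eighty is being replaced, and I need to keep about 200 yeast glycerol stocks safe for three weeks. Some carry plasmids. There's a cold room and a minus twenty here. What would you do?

I'd borrow space in another minus eighty. Two hundred vials is only two or three boxes, which a neighbouring lab or core facility can usually fit in. Move them on dry ice, label the boxes with your name and return date, and photograph the layout. Liquid nitrogen vapour storage also works if the vials are rated for it.

If neither is available, these are the options in my order of preference:

- Keep the boxes buried in dry ice in a good insulated chest, checking daily and arranging weekend top-ups. Leave it unsealed in a ventilated room, never the cold room, where carbon dioxide can build up dangerously.
- Patch the strains from frozen scrapings before the freezer goes. Use YPD for plasmid-free strains and the appropriate dropout or antibiotic medium for plasmid carriers. Grow for two days at 30 °C, or their permissive temperature, then seal and store inverted in the cold room. Three weeks is normally fine.
- Use the minus twenty only with those plates as backup. Most stocks will probably survive, but viability falls faster there. Make sure it isn't a frost-free model, as the warming cycles are damaging.

Whichever you choose, plate anything irreplaceable beforehand. Let the new freezer hold temperature for a day or two before loading, then streak a dozen stocks, including plasmid strains on selection. If any need remaking, freeze a sweep of cells in 15 to 20% glycerol, which avoids picking a lone variant.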